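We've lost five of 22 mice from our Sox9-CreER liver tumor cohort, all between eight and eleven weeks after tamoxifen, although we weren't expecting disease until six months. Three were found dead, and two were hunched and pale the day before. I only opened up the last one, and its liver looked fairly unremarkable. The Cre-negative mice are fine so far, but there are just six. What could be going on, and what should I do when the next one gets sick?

My best bet is disease outside the liver, particularly the gut. Sox9-CreER also recombines in intestinal crypts, pancreatic ducts and other epithelia, and bleeding or obstructing intestinal tumors would explain pallor and sudden death. Pancreatic tumors come next, especially with Kras or Pten alleles. Also consider lymphoma if there is a germline Trp53 mutation, and infection if deaths cluster by cage. Six healthy controls can't establish Cre dependence, since all six would survive by chance about one time in five.

Euthanize the next hunched or pale mouse that day, ideally alongside a control. Take cardiac blood for a CBC, smear, liver enzymes, bilirubin and urea. Look for free blood, black gut contents, a pancreatic mass and an enlarged spleen or thymus. Open the gut from stomach to rectum, rinse it and make Swiss rolls promptly, because it autolyzes fast.

Fix these in formalin for 24 to 48 hours with pancreas, liver, lungs, heart, kidneys, spleen, thymus and sternum, freezing pieces first for recombination PCR. If nothing shows grossly, send everything to a pathologist, as a normal-looking liver can hide biliary disease.

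Meanwhile, tell your vet, check daily, weigh twice weekly and test feces for occult blood. Refrigerate any carcasses rather than freezing them. If extrahepatic tumors are confirmed, try less tamoxifen, or AAV8-TBG-Cre if a hepatocyte origin suits your question.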